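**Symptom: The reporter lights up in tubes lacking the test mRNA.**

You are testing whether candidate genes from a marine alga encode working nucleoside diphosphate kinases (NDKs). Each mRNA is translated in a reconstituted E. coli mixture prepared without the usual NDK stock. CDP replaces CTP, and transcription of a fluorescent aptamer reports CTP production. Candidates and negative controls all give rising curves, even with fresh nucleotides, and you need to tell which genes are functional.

**Likely cause:** Bacterial NDK has copurified with other ingredients. At micromolar working concentrations, a 0.1% impurity supplies nanomolar enzyme, so clean-looking gels offer little reassurance.

**Remedy:**

1. Remove trigger factor from the recipe. This matters most, because its NDK activity can survive purification that cleans other proteins, and translation proceeds without it. If a candidate requires this chaperone, use a batch verified as clean.

2. Test every component before and after cleanup. Incubate it at twice working concentration for two hours at 37°C with 2.5 mM ADP and 1.25 mM CTP in 100 mM HEPES-KOH (pH 7.6), 70 mM potassium glutamate, 0.375 mM spermidine and 11 mM magnesium acetate. Measure ATP fluorometrically. Include a tube without CTP, because myokinase makes ATP from ADP alone.

3. Put all remaining tagged proteins through two affinity columns in succession. Begin with high-salt, nonionic detergent washes and adjust according to the assay.

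4. Make a base buffer of 20 mM HEPES-KOH (pH 7.6), 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. Dilute ribosomes twentyfold in this buffer plus 0.33 M KCl, 1% Triton X-100 and 1 mM dithiothreitol. Spin at 150,000 g for two hours at 4°C. Rinse and dissolve the pellet in base buffer with 30 mM KCl. Repeat the wash, then perform three rounds of tenfold dilution in the low-salt buffer and concentration on a 30 kDa filter.

5. Assay the assembled mixture alongside a blank and 1.6 and 16 nM NDK standards. Confirm that a known NDK mRNA raises the reporter signal.

6. Measure translation yield, which may drop below what a gel can quantify while still supporting the reaction. Reserve some less purified mixture for checking expression.

**Limits:** The procedure derives from one laboratory's stocks and is not proven better than other cleanups. Whether creatine kinase and myokinase must also go is unsettled, so measure background CTP formation with and without each.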